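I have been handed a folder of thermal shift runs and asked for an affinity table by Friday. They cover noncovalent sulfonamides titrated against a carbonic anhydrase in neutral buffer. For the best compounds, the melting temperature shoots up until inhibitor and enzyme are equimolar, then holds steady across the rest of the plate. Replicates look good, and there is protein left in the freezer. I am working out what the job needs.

My first instinct is to fit everything, but those steady values bother me. At equilibrium, more free inhibitor should always buy more stability. For a fixed Tm, the inferred Kd scales with free ligand, so each extra well on the flat stretch drags the answer weaker. I could be off by an order of magnitude.

These compounds are noncovalent, and a solubility ceiling would have no reason to land at exactly one equivalent. They may simply let go too slowly for the heating ramp.

So the key decision is to pin each flat-topped curve to two points, the ligand-free T₀ and the first saturated well. The others go on the graph only. Any compound whose Tm keeps climbing gets the ordinary full fit.

First I need the active protein concentration, since the estimate rests on it. Then I will fill in doses from 0.5 to 2 equivalents, keeping some high ones to show the shape.

With total ligand Lt and protein Pt in molar units, and temperatures in kelvin, my model is:

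Lt = [Ku(Tm) − 1][Kd(Tm) + Pt/(2Ku(Tm))]

Ku(T) = exp(−ΔGu/RT)

ΔGu = ΔHu(1 − T/T₀) + ΔCp[T − T₀ − T ln(T/T₀)]

Kd(T) = Kd(Tr) exp[(ΔHb/R)(1/T − 1/Tr)]

I will fix the unfolding enthalpy ΔHu, heat capacity change ΔCp and binding enthalpy ΔHb, then solve for Kd at my reporting temperature, Tr.

How will I know it worked? The approach is empirical and its kinetic explanation is untested. I will rerun at pH 5, where binding is weaker, using that condition's unfolding parameters. With the pKa values of the sulfonamide (pKs) and zinc-bound water (pKz), I can convert both answers:

Kd,int = Kd,obs/[(1 + 10^(pKs − pH))(1 + 10^(pH − pKz))]

Pairs more than about twofold apart get marked unconfirmed. Agreement only shows consistency, so I will also book titration calorimetry near pH 10, where binding should be nanomolar. At neutral pH, the isotherm would be too steep.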